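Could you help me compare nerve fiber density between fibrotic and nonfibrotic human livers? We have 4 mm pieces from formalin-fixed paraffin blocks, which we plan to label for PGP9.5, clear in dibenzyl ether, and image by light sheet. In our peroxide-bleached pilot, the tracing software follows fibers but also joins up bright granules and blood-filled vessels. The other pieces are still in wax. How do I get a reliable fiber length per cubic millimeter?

Your estimate depends on dimming that pigment without losing fine fibers, so treat with copper before adding any antibody. Quenching afterward, as on slides, also suppresses specific signal in cleared blocks. Faint fibers could vanish and be misread as denervation.

Bleach the dewaxed, delipidated pieces and wash them in PBS. Shake them gently for three hours at room temperature, protected from light, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash in PBS for an hour, another hour, and overnight, then label and clear. The pigment should stay dim over those weeks.

The evidence for this order is qualitative and other labs' results are mixed, so begin with matched treated and untreated pieces from both liver groups, plus no-primary controls. At fixed settings, measure background and background-subtracted fiber intensity separately at the surface and center.

If labeling holds, choose a tracing threshold that finds almost nothing in the treated no-primary controls. Skeletonize the fibers, divide their total length by the tissue volume analyzed, and compare groups using donors as replicates.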